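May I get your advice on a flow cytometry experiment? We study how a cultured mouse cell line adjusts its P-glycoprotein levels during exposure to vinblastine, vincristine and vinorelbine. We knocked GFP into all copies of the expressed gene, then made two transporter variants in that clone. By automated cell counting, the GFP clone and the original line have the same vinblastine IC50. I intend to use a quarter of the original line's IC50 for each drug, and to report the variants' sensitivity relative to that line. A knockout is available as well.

Both your doses and your variant comparisons should rest on the GFP clone, and so far you know its sensitivity to only one drug. Tagging can be harmless for one substrate yet remove much of the resistance to a similar one. If the clone had lost eightfold on vincristine, you would be treating at twice its IC50, and a neutral variant would appear eightfold defective.

First, count the original line, GFP clone and knockout in the same experiment across all three drugs. Give the clone twofold dilutions from around the knockout's IC50 to twice the original line's, extending the ends as needed to fit a curve. If plates are limiting, tailor the ranges by line and retain every drug.

Second, work out two numbers per drug:

Loss = original IC50 / GFP clone IC50.

Retained protection = GFP clone IC50 / knockout IC50.

Regard a difference of about twofold as unsettled until it recurs.

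Third, decide whether the clone suits your question. Tracking expression tolerates partial loss, as long as protection is substantial on every drug. There is no validated threshold. Move or change the tag if any value lies near the knockout's, or if your aim becomes measuring native transport.

Fourth, build a separate dose series for each drug from the clone's own IC50, extending well below it. Measure cell growth alongside GFP in live single cells, with equally treated original cells as the autofluorescence control. Choose doses where any response can be read while cells still divide.

Fifth, express each variant's sensitivity relative to the GFP clone, and list the tag's own cost for each drug separately.

Finally, confirm dose dependence by RT-qPCR in the original line if you want to describe normal regulation, since an impaired transporter may alter the response.

How commonly tags affect analogues differently is not well established. Your clone may prove fine on all three, and the first set of plates will tell you.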